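Three scans at an intensity of 100 or more is what one metabolomics program demands, by default, before considering a signal. On some mass spectrometers, this removes the faint companion ions needed to work out a compound's mass. Relaxing later settings cannot bring them back.

Similarly, cutting an immunoblot down to claudin-23's predicted size can discard the real band. In colon cells this protein can run much higher, probably as a detergent-resistant assembly. In each case, an early decision about what positives look like defeats all later effort.

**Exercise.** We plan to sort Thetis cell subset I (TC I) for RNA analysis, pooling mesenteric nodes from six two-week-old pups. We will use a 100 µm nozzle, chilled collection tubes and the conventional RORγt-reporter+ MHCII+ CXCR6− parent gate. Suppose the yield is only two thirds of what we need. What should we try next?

**Solution.** Before adding pups, look for an early requirement that genuine targets can fail. The reporter gate acts like the intensity floor or the scissors, and TC I, the subset poorest in RORγt, are what it cuts away. About 40–50% go to waste in these nodes. Switching to RORγt fate mapping would leave most of those unlabelled.

Sort without requiring RORγt, using NCAM1 to keep conventional dendritic cells out. From live CD45+ singlets, exclude TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 and Ly6C positives, and Siglec-F-high cells. Collect everything CXCR6−, MHCII-high and NCAM1+, placing the last boundary with a fluorescence-minus-one control. The same number of pups should then cover the shortfall.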